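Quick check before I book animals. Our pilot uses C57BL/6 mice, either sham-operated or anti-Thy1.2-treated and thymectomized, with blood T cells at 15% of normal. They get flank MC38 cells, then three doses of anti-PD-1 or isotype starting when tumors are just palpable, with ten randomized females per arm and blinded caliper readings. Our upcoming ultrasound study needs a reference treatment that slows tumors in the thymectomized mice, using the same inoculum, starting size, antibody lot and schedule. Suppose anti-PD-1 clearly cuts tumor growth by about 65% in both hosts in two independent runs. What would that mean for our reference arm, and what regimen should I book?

The comparison that matters is anti-PD-1 against isotype within the thymectomized mice. These animals share surgery, depletion, recovery and inoculum, and diverge only at randomization. Sham mice differ in both thymus status and anti-Thy1.2 exposure, which complicates any explanation of differences between hosts but does not affect whether the reference treatment works.

A strong response with only 15% of normal blood T cells could suggest that depletion was less complete than it appears. Blood counts need not reflect lymph nodes or tumor, and surviving T cells can expand and acquire a memory-like state in a lymphopenic host. Both thymectomized arms would share that condition, so the isotype control would not expose it. Equal inhibition therefore would not establish that the drug acts independently of T cells. The reference arm, however, only has to slow tumors in mice prepared this way, and residual T cells are part of that preparation.

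Treating just-palpable MC38 favors a response, and efficacy might fall against larger tumors, but the planned study keeps the same starting size. Uneven engraftment and caliper error at small volumes are also poor explanations for a clear 65% reduction reproduced in two randomized, blinded runs.

Between the pilot and the ultrasound study, host, inoculum, antibody lot and schedule also carry over. Any added handling or anesthesia could shift baseline growth, but a concurrent isotype arm would share that shift, and there is little reason to expect it to erase so large an effect. Nothing calls for a higher dose or extra injections.

That result would validate anti-PD-1 as the reference treatment, and it is very likely to work again, though not necessarily by exactly 65%. Book the pilot regimen unchanged: three doses at the same dose and spacing, starting at just-palpable tumors, against isotype, with ten randomized, anti-Thy1.2-treated, thymectomized females per arm.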